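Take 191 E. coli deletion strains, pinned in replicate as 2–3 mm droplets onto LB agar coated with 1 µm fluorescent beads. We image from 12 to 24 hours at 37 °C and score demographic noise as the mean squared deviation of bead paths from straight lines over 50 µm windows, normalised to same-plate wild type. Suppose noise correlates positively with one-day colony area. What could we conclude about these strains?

We would read this as showing that deletions which produce larger colonies also tend to have more lineage wandering at the front, and hence stronger genetic drift during expansion.

We might wonder whether any colony simply gets rougher as it enlarges, so that faster growers look noisier just because they are further along. For that to explain the correlation, our score would have to keep rising with colony radius. Large bulges and total sideways displacement do accumulate, but we measure deviations from a straight line within the same 50 µm of travel for every strain. Roughness on that short scale should level off early in expansion, largely before imaging starts at 12 hours. Every colony also begins with a radius of at least 1 mm, twenty times the window, so all the fronts are locally almost flat. A larger colony mainly gives us more windows to average.

We can therefore conclude that, under these conditions, the strains differ in local demographic noise, and that those making larger colonies tend to be noisier.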